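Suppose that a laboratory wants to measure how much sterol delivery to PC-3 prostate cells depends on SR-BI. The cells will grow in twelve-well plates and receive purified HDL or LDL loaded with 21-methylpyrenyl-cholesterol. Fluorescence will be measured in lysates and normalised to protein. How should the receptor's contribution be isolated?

A fluorescent derivative is representing a native molecule, and such additions can alter function, as tags on yeast motors can disturb meiotic spindles despite normal growth. To conceal a receptor, the label must let the sterol enter without it. That is probably why 22-NBD-cholesterol can hide SR-BI in micelle-fed intestinal cells, although results differ between laboratories and that probe needs checking wherever it is used.

This plan, however, has the pyrene analogue carried in lipoproteins, a combination that responds to SR-BI inhibition in PC-3 cells. The ordinary inhibitor comparison is therefore appropriate. Treat with 10 µM BLT-1 or vehicle, wash, lyse in 0.5% SDS and read at 330/400 nm. Expect delivery from HDL to fall by about half, with delivery from LDL spared.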